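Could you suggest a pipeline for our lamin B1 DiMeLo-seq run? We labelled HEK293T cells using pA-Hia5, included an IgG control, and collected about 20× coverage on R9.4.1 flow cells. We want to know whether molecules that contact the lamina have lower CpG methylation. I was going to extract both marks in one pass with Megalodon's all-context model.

Plan on two passes. Your lamina-contacting molecules are rich in 6mA, which disturbs the signal enough to make that model's CpG calls unreliable.

First, obtain CpG calls with `nanopolish index` and `nanopolish call-methylation`. Nanopolish uses a hidden Markov model that stays accurate here despite having no representation of 6mA. Second, run nanoHiMe for 6mA over roughly 50-bp windows. Merge the outputs on read identifier and coordinate.

This advice has had little independent testing, so compare your CpG fractions with bisulfite data inside and outside lamina-associated domains separately.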